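In formalin-fixed canine cutaneous mast cell tumours stained for Ki-67 with MIB-1 and DAB, some inflammatory and reactive stromal cells stain too. Granulocytes are typically weakly positive or unstained. Software that counts every brown nucleus includes the stained ones, so you risk overstating proliferation where you expected leukocytes merely to dilute it. Dividing by area leaves those false positives in the count.

Granulocytes do not divide, so their staining is probably nonspecific. Markedly inflamed tumours tend to score higher in both percent positive and positive density. Counted leukocytes are a possible explanation, but these tumours may also really proliferate faster.

Counting all positives remains right when inflammatory and reactive cells are nearly absent, or when a marker restricts the count to mast cells. Manual counters can usually skip granulocytes, but histiocytes and reactive stromal cells often resemble tumour cells.

Outline the tumour, excluding ulceration, adnexa, larger vessels and lymphoid follicles. Record inflammatory cells relative to tumour cells as under 1%, 1–10% or over 10% (marked), and run analyses with and without the marked class. Keep both results, since exclusion may remove truly proliferative tumours.

Grade nuclei by intensity. One way is to measure mean DAB in each nuclear centre, on a scale from 0 (darkest) to 255. Call values below 70 strong, 70–120 moderate, 120–170 weak and above 170 negative, treating these limits as starting points for your software.

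In these tumours, strong nuclei per mm² track manual hotspot scores better than percent positive does. That advantage holds without marked inflammation too, so it does not establish that granulocyte bias is removed. The strong class also omits paler proliferating tumour cells.

Before scoring a batch, check a few inflamed slides. Identify by morphology about 100 nuclei the software called positive, noting their intensity classes. If nearly all are tumour cells, keep counting all positives and expect unstained leukocytes to dilute the percentage. If non-tumour cells form a sizeable share of positives but few of the strong nuclei, first try reporting strong nuclei per mm² alongside the usual measures. If they are common among strong nuclei, or you cannot identify the cells, try KIT and Ki-67 double labelling.

Unless your count is restricted to mast cells, flag scores from tumours with marked inflammation or abundant reactive stroma as unreliable.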